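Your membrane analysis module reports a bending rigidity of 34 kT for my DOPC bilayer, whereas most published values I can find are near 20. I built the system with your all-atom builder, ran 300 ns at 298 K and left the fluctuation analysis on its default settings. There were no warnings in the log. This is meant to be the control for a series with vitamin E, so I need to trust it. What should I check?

Check the fitted q range first, since 34 kT is high for DOPC and a poor fit may trigger no warning.

1. Plot q⁴S(q) and refit only the plateau, usually below 0.7 nm⁻¹. Try a finer grid too, because smoothing removes power and inflates rigidity.
2. If fewer than three points qualify, use lipid orientation analysis or about 1,000 lipids.
3. Discard the first 50 to 100 ns and compare blocks. Extend the run if they disagree.
4. Confirm semi-isotropic coupling at zero tension and an area near 0.68 nm² per lipid. If it is off, check the force field's recommended cutoffs.

Compare with published values from the same force field and method, then keep one protocol throughout the vitamin E series, ideally with three replicates each.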